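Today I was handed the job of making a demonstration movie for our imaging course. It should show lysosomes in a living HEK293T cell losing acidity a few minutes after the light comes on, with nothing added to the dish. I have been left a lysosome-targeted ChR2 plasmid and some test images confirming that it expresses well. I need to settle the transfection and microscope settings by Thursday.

A hurried ChR2 movie would show acidification under a caption claiming the opposite. Although this channel passes protons, it raises lysosomal pH only with V-ATPase blocked, and my dish will contain no inhibitor.

I will instead transfect the lysosomal chloride pump NpHR3.0 with lysosomal pHluorin, stimulate at 594 nm, and film under dim 488 nm light. Background-subtracted fluorescence divided by baseline should climb over one to three minutes, while equally illuminated cells without opsin stay flat. The supporting evidence is limited, so I will verify that rise before writing the caption.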